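Genetic rescue is meant to give a healthy baseline by replacing what a mutant lacks. In fruit flies, however, a point mutation in a transcript encoding two proteins can lower both, possibly through RNA stability or translation. Replacing just the named gene restores survival while leaving movement and wing defects.

The general difficulty is that a coarse test, such as survival, can pass while an unintended second loss goes unmeasured.

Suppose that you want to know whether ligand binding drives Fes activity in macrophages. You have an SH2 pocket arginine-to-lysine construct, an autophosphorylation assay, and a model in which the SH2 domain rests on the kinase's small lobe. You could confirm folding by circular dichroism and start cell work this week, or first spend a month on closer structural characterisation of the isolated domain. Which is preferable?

Here too, one unit supplies two things, so a change to it may diminish both. The SH2 domain stands for the transcript, binding and kinase activation for its products, and circular dichroism for survival. The quick route could therefore blame lost binding for a faulty contact.

Take the month. A pocket arginine mutant can fold and still have a perturbed activating surface without ligand. This is known only for methionine in Fes, so lysine needs testing.

1. List the interface residues from the active-state model.
2. Record ligand-free ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains, matching pH, salt, temperature and concentration.
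3. Map vanished peaks, and shifts about two standard deviations above background, onto the model.
4. Proceed if binding is lost and changes stay within the pocket. If they reach the interface, treat the mutant as potentially confounded and screen another substitution.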